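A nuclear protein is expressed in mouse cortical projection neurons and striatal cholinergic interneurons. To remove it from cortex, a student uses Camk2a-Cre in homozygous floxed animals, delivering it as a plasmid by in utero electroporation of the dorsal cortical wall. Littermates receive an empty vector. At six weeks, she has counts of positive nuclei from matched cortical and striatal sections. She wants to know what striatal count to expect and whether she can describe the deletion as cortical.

Suppose a control striatum contains N positive nuclei per square millimeter, of which a fraction f are cholinergic. If Cre has ever recombined the gene in a fraction r of those cells, N × f × r nuclei become negative once their protein clears. With other expressing cells spared, N − N × f × r remain. Dividing by N gives the expected ratio, 1 − f × r.

The value of r depends on which cells can make Cre. An inherited transgene is present in every cell, and the BAC Camk2a-iCre line recombines in roughly 80% of striatal cholinergic interneurons. With f near 1, that leaves only about a fifth of the positive nuclei.

This student, however, put a plasmid into dorsal cortical progenitors. Striatal cholinergic interneurons arise in the ventral telencephalon and do not inherit it. Thus r is zero, and the ratio is 1 for any f.

She should expect equal striatal densities, compare the electroporated cortex with controls as usual, and describe the loss there as a cortical deletion.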